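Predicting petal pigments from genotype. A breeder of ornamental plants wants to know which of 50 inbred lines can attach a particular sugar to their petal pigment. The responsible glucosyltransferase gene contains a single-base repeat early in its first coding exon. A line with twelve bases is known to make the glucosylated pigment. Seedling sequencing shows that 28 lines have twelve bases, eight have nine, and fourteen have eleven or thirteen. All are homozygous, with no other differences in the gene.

A coding repeat both sets the reading frame and specifies part of the protein. The nine-base allele preserves the frame but removes an amino acid, which the enzyme may not tolerate. Counting all in-frame lines as producers could therefore mislead the breeder.

Tabulate frame and function separately, and subtract the proven length from each observed length. A difference of zero predicts ON. A difference not divisible by three predicts OFF when it falls this early in the gene. Any other difference is recorded as "in frame, function unresolved". The predicted active share here lies between 28/50 and 36/50, or 56% and 72%.

Evidence that one repeat codon can disable an enzyme is narrow and comes from bacteria, so only an assay can settle this case. Grow several independent nine-base lines to flowering alongside twelve-base and frameshifted controls, confirm their genotypes, and analyse petal extracts. Call the allele ON if the glucosylated pigment is consistently present. Call it OFF if that product is consistently undetectable even though the acceptor pigment is made. If lines disagree, examine other genes in the pathway.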